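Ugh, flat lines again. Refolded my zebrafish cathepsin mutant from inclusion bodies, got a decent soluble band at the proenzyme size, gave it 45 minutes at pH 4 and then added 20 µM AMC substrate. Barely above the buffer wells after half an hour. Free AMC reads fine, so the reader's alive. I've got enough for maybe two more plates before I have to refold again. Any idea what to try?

My best bet is that it's still proenzyme, or soluble but misfolded. Before using another plate, run a gel of samples held at pH 4 for 0, 45 and 180 minutes, spinning each and loading supernatant and pellet. I'm assuming a cysteine cathepsin with its catalytic residues intact.

1. If the proenzyme band persists, activation has failed, which is common with mutants. Try pH 3.5, 4 and 4.5 at 28°C with 5 mM DTT, with and without 20 µg/mL dextran sulfate. Failing that, use pepsin at about 1:100 by mass at pH 4, then stop it with pepstatin.

2. If the protein pellets, or pepsin destroys it, suspect misfolding. Check the stock by gel filtration and keep only the monomer. If a mature band appears and then fades, simply activate for less time.

3. If you get a stable mature band, suspect oxidation or the assay conditions. Use 100 mM acetate at pH 5.5, 1 mM EDTA, 0.01% Brij-35 and fresh 5 mM DTT. Z-Phe-Arg-AMC suits L and B types, but check that your substrate matches yours.

4. If all that looks right, the mutation may have slowed or killed the enzyme. Wild type refolded alongside is the fair test.

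Use just a few wells of the first plate for your best activation conditions, at your usual enzyme concentration and five to ten times more, with 50 µM substrate. Read for two hours. Include commercial cathepsin L or papain, since free AMC doesn't test your substrate or buffer, and a sample pretreated with 10 µM E-64. Even a shallow slope that E-64 abolishes is real cysteine protease activity. Save the second plate for confirmation.

If you do refold, dilute to 50 µg/mL or less in cold buffer near pH 8 with 0.5 M arginine and reduced and oxidised glutathione. If wild type also fails, switch to secretion from Pichia.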